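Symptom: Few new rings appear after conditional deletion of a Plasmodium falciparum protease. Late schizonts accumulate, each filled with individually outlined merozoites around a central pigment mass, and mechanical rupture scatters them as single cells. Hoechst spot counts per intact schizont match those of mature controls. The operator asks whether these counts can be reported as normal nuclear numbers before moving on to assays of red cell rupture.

Assessment: Yes, they can. DNA spots overstate nuclear number when a schizont arrests before segmentation, because separated chromosome sets may still lie inside a nucleus that has not made its final division. Such cells call for separate counts of Giemsa nuclei and Hoechst foci. Here the merozoites have formed and come apart as individual cells. Each has one nucleus with one genome, so a spot is a fair measure of a nucleus.

Next steps: Keep the existing counts, provided that they came from singly infected red cells and covered the full depth of each schizont. Compare the mutant and control distributions across independent cultures, and report them as nuclei per segmented schizont. Include a picture showing the merozoite outlines so that readers can see which stage was scored. A second nuclear count or an envelope marker would add little.

Then proceed to the rupture assays. Follow mature schizonts by time-lapse microscopy and score the fraction that release merozoites. If release proves normal, test invasion as the next explanation for the missing rings.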